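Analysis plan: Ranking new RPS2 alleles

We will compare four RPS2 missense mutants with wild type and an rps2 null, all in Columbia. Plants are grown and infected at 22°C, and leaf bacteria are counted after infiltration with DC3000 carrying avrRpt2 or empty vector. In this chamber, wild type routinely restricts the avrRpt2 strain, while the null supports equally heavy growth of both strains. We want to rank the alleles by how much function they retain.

The assay will remain at 22°C. Temperature needs exploring when a knockout keeps its resistance, as Columbia rps4 plants can at 22°C, partly through SNC1, before losing it at 24°C. Findings on that shift vary among laboratories, and anyone facing a resistant knockout should test it locally. Our null has no protection left, so there is no backup for warming to remove.

We will infiltrate four-week-old plants at 5×10⁴ CFU/mL under constant humidity and lighting conditions and sample on days 0, 2 and 4, with day 4 as the endpoint.

Each genotype's protection is defined as mean log10 CFU with empty vector less mean log10 CFU with avrRpt2. An allele's deficit is wild-type protection less its own. We will rank alleles by deficit, with confidence intervals, across independent experiments.

A run is valid if wild type is protected and the null is not. Reduced empty-vector growth will be noted separately as elevated basal defense. The final ranking will state the accession and temperature.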